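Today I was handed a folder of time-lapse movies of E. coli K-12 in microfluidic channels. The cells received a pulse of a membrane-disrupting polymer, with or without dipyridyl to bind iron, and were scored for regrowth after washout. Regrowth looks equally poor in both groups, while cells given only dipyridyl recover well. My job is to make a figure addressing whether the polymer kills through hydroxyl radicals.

These movies show me cell fate, but nothing in them reports radicals. I would be assuming that the chelator worked in the very cells where it might misbehave. With a membrane under attack, a normally tolerated dose can push up the radical signal, break more DNA and kill more cells. That does not happen with every agent, and nobody knows how common it is, so my polymer needs its own check.

I need six conditions: vehicle and polymer, each at 0, 250 and 500 µM dipyridyl, repeated from three separate cultures. I will image the radical reporter hydroxyphenyl fluorescein under identical illumination, keeping dye-free channels for background. For each dose, I will compute log10(fraction regrowing after vehicle / fraction regrowing after polymer).

Only if co-treated cells dim to baseline and still die can my caption say radicals are probably unnecessary. Dimmer cells that survive better would suggest involvement. Equally bright or brighter cells would make the test inconclusive.

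Whatever happens, I want a chelator-free anaerobic comparison, with anaerobic starters and purged medium. Our chips pass oxygen, so that run belongs inside the anaerobic chamber.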